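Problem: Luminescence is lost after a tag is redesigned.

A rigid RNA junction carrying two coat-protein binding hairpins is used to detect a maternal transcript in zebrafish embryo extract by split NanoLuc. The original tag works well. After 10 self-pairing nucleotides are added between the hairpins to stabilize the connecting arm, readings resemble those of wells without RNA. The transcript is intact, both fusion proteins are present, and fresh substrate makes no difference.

Likely cause: The insertion has rotated one hairpin about half a turn. Ten nucleotides sounds like a full turn of RNA helix, but shared between two strands they make only five base pairs. Misorientation can remove all signal, whereas a longer arm with the right orientation usually keeps some.

Remedy:

1. Predict the folds of the complete old and new tags. Check that both hairpins survive, and count the pairs gained between them. Begin with half the inserted nucleotides, but do not halve a length already given in pairs.

2. Calculate rotation as pairs × 33 degrees and extension as pairs × 0.28 nm. This insertion gives roughly 165 degrees and 1.4 nm.

3. Choose replacements by orientation, then by distance. Either remove the insertion or enlarge it to about 20 nucleotides, giving 330 degrees and 2.8 nm. Expect only partial recovery from the longer arm.

4. Build insertions from 0 to 24 nucleotides, one pair at a time, to find the real minimum and rebound. Light returning at greater length argues against distance as the sole cause.

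5. Compare both hairpin orders before changing stems or protein linkers. The wrong order can also be dark. Longer flexible linkers may brighten a working tag slightly, but are unlikely to revive this one.

6. Recheck adjacent lengths after any reporter change, because bulkier fusions may prefer a slightly longer spacer.

Verification: Use low-affinity SmBiT and report signal relative to reporter with no RNA. Run a flexible tag for comparison, and confirm that single hairpins and a nonbinding mutant remain at background. Titrate each transcript and compare equal amounts, since surplus RNA divides the fragments among separate molecules.

Limits: This explanation is inferred from light output and modeling in one family of junctions, so treat the angles as approximate. It does not apply to unstructured spacers. If no rebound appears, reexamine the pairing and look for misfolding.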